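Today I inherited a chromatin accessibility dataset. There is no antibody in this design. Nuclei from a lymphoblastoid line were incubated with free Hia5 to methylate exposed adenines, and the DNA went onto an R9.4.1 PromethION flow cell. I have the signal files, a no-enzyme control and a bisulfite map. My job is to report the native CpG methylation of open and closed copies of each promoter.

Tethered or free, Hia5 leaves 6mA beside CpGs, and open promoters will have plenty. That rules out taking both marks from Megalodon's all-context model, whose CpG accuracy drops badly when adenines are modified. A hidden Markov model caller should hold up even with no 6mA model.

My route is therefore high-accuracy Guppy, minimap2, `nanopolish index` and `nanopolish call-methylation`. I'll use log-likelihood ratios ≥ 1.5 for methylated and ≤ −1.5 for unmethylated, discarding anything between.

Accessibility will come separately from nanoHiMe, in windows around 50 bp. A log-likelihood ratio of 32 is a strict opening threshold. Lacking IgG, I'll tune it by comparing positive windows in open regions with the no-enzyme sample. Then I can connect the marks through read names and coordinates.

I am extending a small evidence base to a different labelling design, so I need my own check. I'll compare heavily and lightly labelled regions with the bisulfite map separately, recording signed bias as well as correlation.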